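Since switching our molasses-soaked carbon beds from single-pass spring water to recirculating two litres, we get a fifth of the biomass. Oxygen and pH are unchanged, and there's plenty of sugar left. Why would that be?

Most likely the beds have run out of phosphorus or nitrogen. Molasses supplies far more carbon than available nutrients, particularly phosphorus. Single-pass spring water kept delivering small amounts, whereas two litres contains a fixed supply, so growth stops with sugar left over. Compare the totals: concentration × flow × time before, against concentration × two litres now.

In order of likelihood, I would consider these causes:

1. Nutrients are exhausted. Add ammonium chloride and potassium phosphate to give a molar C:N:P ratio of about 100:10:1, or 1.2 mg N and 0.26 mg P per 10 mg of sugar carbon, including what is adsorbed. That assumes all the sugar is consumed, so it is probably generous. Starting with 10 mg N/L and 1 mg P/L is reasonable, topping up as they disappear.
2. Inhibitory substances are accumulating. Molasses components and metabolic products that used to wash out now stay in the loop. Rinse the soaked carbon first, and change the water every day or two.
3. Growth has moved into the reservoir. Leached sugar now feeds suspended cells, which compete for nutrients. Look for cloudy water and slimy tubing, and clean and replace as needed.

To separate them, run small beds for a week with no change, added N and P, or daily water changes. Recovery with nutrients confirms the first cause, while recovery only with water changes suggests inhibitors, competition or a missing trace element. Measuring phosphate, ammonium and nitrate in the loop today gives a quicker clue.

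If neither restores the biomass, use a much larger reservoir or bleed in fresh spring water continuously.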